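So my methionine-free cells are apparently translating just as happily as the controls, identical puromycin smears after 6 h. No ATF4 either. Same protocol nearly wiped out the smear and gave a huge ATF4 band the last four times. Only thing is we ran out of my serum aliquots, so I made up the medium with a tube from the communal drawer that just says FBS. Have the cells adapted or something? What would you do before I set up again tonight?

My bet is the serum. If your aliquots were dialysed, that communal tube probably isn't, and 10% ordinary FBS adds back a few micromolar methionine, which may sustain translation for 6 h. Adaptation is very unlikely if your stock cells grow in complete medium.

For tonight, borrow some clearly labelled dialysed FBS and remake the medium. Check the base bottle too, since accidentally using complete medium would give the same result. Wash twice with warm PBS before switching, and make your control from the same batch with methionine added back (200 µM for DMEM, 100 µM for RPMI).

If you have spare wells, run the communal serum alongside in the fresh base. If only those cells keep translating without added methionine, you've found the culprit. If both sera now give starvation, blame the last batch of medium or carryover. If neither does, try a new bottle of base before thawing fresh cells. Make sure the puromycin goes straight into the existing medium, because even a short pulse in complete medium can restart translation.

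If nobody has dialysed serum, pass a few millilitres of FBS through a PD-10 desalting column equilibrated in PBS and filter sterilise it. Going serum-free in both arms for 6 h also works for many lines, though baseline translation will be lower.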